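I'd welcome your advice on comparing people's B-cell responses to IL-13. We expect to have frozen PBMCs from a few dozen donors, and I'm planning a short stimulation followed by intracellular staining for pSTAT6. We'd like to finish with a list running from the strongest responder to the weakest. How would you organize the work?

I would collect a next-day readout before trusting that list. The odd donor has high pSTAT6 but then fails to turn on CD23, and your plan would call them a strong responder. Data from primary cells are few, so see whether it happens in yours.

Purify the thawed B cells by negative selection, giving half 20 ng/mL IL-13 and leaving half untreated. Take some for pSTAT6 at 30 minutes. A day later, stain both halves for viability, CD19 and CD23, and subtract the untreated half's CD23-positive percentage from the treated half's. You need that cultured control because fresh cells start at very different CD23 levels and lose it quickly when unstimulated.

Now plot the difference against pSTAT6, ideally for everybody, as rare exceptions can slip past a partial check. Repeat any that don't fit, looking only at living cells.

If the two agree, keep your pSTAT6 list. If they keep disagreeing, rank by pSTAT6 for a question about early signaling, and by CD23 induction for one about the later response.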